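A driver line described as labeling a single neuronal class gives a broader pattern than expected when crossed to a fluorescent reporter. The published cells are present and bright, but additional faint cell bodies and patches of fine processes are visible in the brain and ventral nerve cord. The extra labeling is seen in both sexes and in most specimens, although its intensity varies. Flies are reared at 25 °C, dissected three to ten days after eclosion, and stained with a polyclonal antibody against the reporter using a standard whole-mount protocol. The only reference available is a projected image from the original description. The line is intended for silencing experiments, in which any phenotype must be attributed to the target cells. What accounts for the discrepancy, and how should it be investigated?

The driver most likely has real, weak expression outside the published cells. Descriptions often emphasize the strongest labeling, and a sensitive reporter with antibody amplification reveals cells that disappear in a projection adjusted for bright ones. Reporter leak is the next possibility, followed by antibody cross-reactivity.

Stain the cross, reporter-only flies and flies with no reporter in parallel, imaging about ten brains and nerve cords each at identical settings. Labeling confined to the cross implicates the driver. Labeling also present in reporter-only flies indicates leak, which calls for another insertion site. Labeling in all three implicates the antibodies, so check a no-primary sample, then preabsorb the primary or use a monoclonal.

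If the driver is responsible, assume the faint cells could be silenced too, because low levels of an effector such as tetanus toxin can suffice. Map expression with the effector itself where possible, for example GFP-tagged Kir2.1, at the age and temperature used for behavior.

The best remedy is a split-Gal4 restricted to the target class. Otherwise, reproduce the phenotype with a second driver that shares only the target cells, or show that it disappears when Gal80 blocks expression in those cells. For brain targets, tsh-Gal80 removes much of the nerve cord expression, although this needs confirming by staining. Include driver-only and effector-only controls in the behavioral experiments.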